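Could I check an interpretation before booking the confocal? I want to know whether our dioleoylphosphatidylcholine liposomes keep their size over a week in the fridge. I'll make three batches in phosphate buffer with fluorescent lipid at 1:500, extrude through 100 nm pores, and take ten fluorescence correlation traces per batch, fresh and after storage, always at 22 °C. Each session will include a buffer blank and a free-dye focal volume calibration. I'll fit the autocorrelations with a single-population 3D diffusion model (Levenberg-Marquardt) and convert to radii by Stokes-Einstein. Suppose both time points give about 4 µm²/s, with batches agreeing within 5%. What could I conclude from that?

Let's start by turning the number into a size. At 22 °C the buffer viscosity is about 0.95 mPa·s, so Stokes-Einstein takes us from 4 µm²/s to a radius of about 57 nm. That is reasonable for 100 nm pores. Since we hold the temperature fixed and recalibrate each session, we can compare the two days directly.

Could the fit give us false agreement? Levenberg-Marquardt searches locally, so in principle it could settle in the wrong minimum. But with the focal shape calibrated, we are essentially fitting an amplitude and one decay time to a smooth curve. Its height fixes one and its half-decay point fixes the other. To hide a real change, the optimiser would have to miss the decay across many traces and still land on the same value, leaving obvious residuals. We can dismiss that, and another optimiser should give the same answer.

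Next we ask what change an average could conceal. Radius varies inversely with the diffusion coefficient, so if the vesicles all fused in pairs, their area would double, their radius would rise by about 40%, and we would read about 2.8 µm²/s. That is far outside our 5% agreement. Larger vesicles also count as their brightness squared, which makes us especially sensitive to growth. We could miss a few fusion events or rare clumps that settle out, but we have little reason to expect more, because this lipid stays fluid in the fridge and crosses no phase transition on cooling or rewarming.

So we can conclude that the liposomes kept their average hydrodynamic size, about 110 to 115 nm in diameter, over the week, to within roughly 5 to 10%. That is a brightness-weighted average, and it doesn't establish an identical size distribution or chemical stability. The plan answers the size question, so we can book the confocal.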